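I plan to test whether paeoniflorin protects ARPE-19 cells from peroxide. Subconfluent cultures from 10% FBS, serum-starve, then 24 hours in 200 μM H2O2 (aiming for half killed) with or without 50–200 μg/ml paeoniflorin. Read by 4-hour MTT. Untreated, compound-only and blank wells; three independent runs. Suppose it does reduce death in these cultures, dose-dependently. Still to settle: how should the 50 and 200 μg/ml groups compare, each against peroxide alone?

Let's put untreated cells at 100% after subtracting the blank, and peroxide alone at about 50%. We are supposing that paeoniflorin really reduces death, more so at higher doses, so we need to ask whether anything could stop MTT from showing that order.

First, our cultures are subconfluent, so the signal can reflect growth as well as survival. If 200 μg/ml, roughly 0.4 mM, slowed growth or depressed metabolism, it could save more cells yet read lower than 50 μg/ml. That would require a suppression large enough to cancel the extra rescue. For example, true values of 65% and 80% would need about a fifth of the top-dose signal to disappear. Serum starvation limits growth, the exposure lasts only a day, and paeoniflorin is generally well tolerated by cultured cells. A reversal is unlikely, and our compound-only wells would show an effect of that size.

Second, could the compound reduce MTT directly and exaggerate the top dose? Some plant polyphenols do, but paeoniflorin is a monoterpene glycoside without their readily oxidised phenolic groups. It would have to contribute a sizeable fraction of the cellular signal, which is implausible and would again show in the compound-only wells.

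So we expect both groups to read above peroxide alone, with the larger gain at 200 μg/ml and a smaller one at 50 μg/ml, and both probably still below untreated cells. The low-dose gain may be too small to reach significance in three runs, and four times the dose need not give four times the rescue. We can express each as the fraction of lost signal recovered, dividing its gain over peroxide alone by the gap between untreated and peroxide alone. We then compare each dose with peroxide alone by Dunnett's test, with run as a block, and use a direct contrast if we want to claim that 200 beats 50.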